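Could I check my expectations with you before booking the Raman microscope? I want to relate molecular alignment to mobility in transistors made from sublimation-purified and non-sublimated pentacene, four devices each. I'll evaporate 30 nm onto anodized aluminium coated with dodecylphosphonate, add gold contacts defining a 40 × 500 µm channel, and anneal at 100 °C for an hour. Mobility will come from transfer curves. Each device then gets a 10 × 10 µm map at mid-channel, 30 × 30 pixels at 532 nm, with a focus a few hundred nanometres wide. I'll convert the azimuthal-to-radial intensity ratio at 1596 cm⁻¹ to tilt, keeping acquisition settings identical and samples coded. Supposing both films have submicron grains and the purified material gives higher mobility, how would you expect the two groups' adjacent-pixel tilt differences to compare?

Let me start with what a pixel sees. Thirty pixels across 10 µm gives a step of about 330 nm, comparable to your focus and to submicron grains. Neighbouring pixels will often sample different grains or boundaries, so their tilt difference measures how abruptly the orientation changes over roughly a grain's width.

Charge moves through pentacene by overlap between neighbouring molecules, and abrupt changes in orientation tend to bring poorer overlap, barriers and traps. Impurities can disturb nucleation and packing, so sublimation should favour a more uniformly aligned film. That would fit the higher mobility, although impurities can also trap charge directly, so mobility alone doesn't fix how large the structural difference will be.

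Could one patch mislead you? It covers only 0.5% of the channel area, but it spans a quarter of the source-to-drain distance and contains at least a hundred grains, probably several hundred. An evaporated film on a uniformly treated surface should be statistically similar across a channel this small, and you are mapping the same position each time, away from the contact edges. An odd patch would add scatter among the four devices. To create a group difference, odd patches would have to turn up consistently in one material, and coded samples with a fixed map position give little reason to expect that. One map per device is reasonable.

I'd calculate the absolute tilt difference between adjacent pixels, summarise it with one median per device, and compare the four against the four, since the 900 pixels aren't independent replicates.

I'd expect the purified films to show smaller adjacent-pixel tilt differences, with a narrower distribution concentrated near zero and smoother maps. The non-sublimated films should show more frequent large jumps, consistent with poorer local alignment accompanying their lower mobility.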